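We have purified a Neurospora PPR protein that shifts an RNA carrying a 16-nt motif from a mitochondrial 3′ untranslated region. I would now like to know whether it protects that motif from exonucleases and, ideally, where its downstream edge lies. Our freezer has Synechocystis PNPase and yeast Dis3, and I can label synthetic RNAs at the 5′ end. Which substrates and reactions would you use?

Most people would add a generous 3′ flank and wait for PNPase to stall and leave a shorter band. But a tail of even 8 nt or so may let the enzyme engage and run through the occupied site, making a real binder look inactive.

Instead, end your first RNA 0–1 nt after the complete motif, with a 3′ hydroxyl. Preincubate a labelled trace with about 1 µg protein in 15 µL for 20 minutes on ice. Add 0.2 µg PNPase, with magnesium and phosphate at 2 mM each, for 30 minutes at 25°C. Measure the full-length RNA remaining relative to a protein-only lane.

Because the size will not change, confirm that BSA fails to protect, that more protein protects better, and that a similar nonbinding RNA is degraded. If nothing survives, gel-shift this exact RNA before abandoning the motif.

Map the edge separately with Dis3, using 9 nt upstream and 12 nt downstream. A stall should leave 28–30 nt.

This advice comes from one yeast protein and experience elsewhere varies, so try PNPase on that tailed RNA too.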